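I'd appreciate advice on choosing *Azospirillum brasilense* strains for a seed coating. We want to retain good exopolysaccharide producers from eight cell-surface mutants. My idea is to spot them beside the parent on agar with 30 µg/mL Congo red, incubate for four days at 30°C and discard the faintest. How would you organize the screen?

Don't discard anything until you know it grew properly on the dye. Faintness can reflect inhibition. That risk is known for one *Myxococcus xanthus* mutant, ΔmrtX, which tolerates 20–30 µg/mL Congo red worse than its parent yet looks normal with other polysaccharide stains. Its reach into *Azospirillum* is unsettled, so build in a check.

Spot matched inocula on your usual medium with and without calcofluor white, trying 50 µg/mL first. Include the parent and a known nonproducer. Compare each strain's growth across the pair, because calcofluor may inhibit too. If it does, try reducing the dose while making sure your controls remain distinguishable. Read ultraviolet fluorescence only where growth matches.

To keep Congo red as well, spot 10 µL of tenfold dilutions from replicate cultures with and without it. Divide counts on dye by counts without, and compare colony sizes. Drop that stain if inhibition exceeds replicate scatter. This tests tolerance and says nothing about polysaccharide output.

Eliminate candidates as weak producers only when they grow well and still stain faintly.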